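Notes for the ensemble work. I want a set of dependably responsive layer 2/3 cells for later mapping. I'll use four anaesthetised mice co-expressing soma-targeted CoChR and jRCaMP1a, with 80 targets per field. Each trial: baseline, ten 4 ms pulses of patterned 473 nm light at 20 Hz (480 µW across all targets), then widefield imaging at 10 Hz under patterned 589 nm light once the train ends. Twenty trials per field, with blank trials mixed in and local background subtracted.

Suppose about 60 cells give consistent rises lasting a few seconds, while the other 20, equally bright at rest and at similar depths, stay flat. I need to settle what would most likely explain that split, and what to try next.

My first question is whether the blue light does something besides opening CoChR. It can photoswitch mApple-based indicators into a brighter state, and blank trials would miss that. But jRCaMP1a is based on mRuby and largely free of this behaviour. Imaging also starts after the train, and an optical artefact would have to last seconds while sparing twenty equally bright cells. That seems unlikely.

Could the 589 nm light be driving the opsin? CoChR absorbs very little there, and the blanks share that exposure.

Then there is the anaesthetic, which lowers excitability. Each target gets about 6 µW before scattering, which is plausibly enough for many cells but marginal for some. Resting red brightness tells me little about how much functional opsin is in the membrane.

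I would read the sixty as real spike-driven calcium responses, and the twenty as most likely below threshold because of lower CoChR expression or excitability. Next I would recheck their targeting and stimulate them in small groups at two to four times the power per cell, or with longer pulses. Recruitment would support a threshold explanation, while cells that stay flat may lack opsin or be unhealthy. I would keep the sixty for mapping, after confirming that they respond when targeted individually.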